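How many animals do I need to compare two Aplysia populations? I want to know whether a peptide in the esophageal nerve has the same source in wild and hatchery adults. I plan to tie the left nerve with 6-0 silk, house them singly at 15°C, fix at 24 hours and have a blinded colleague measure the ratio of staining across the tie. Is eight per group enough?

Best answer: Before counting animals, ask whether your one sampling time falls after the effect has emerged. A schedule built around the fastest case turns slower ones into negatives, and replication only makes those negatives more convincing. Pharmacologists meet this with inhibitors of the enzyme MTAP: cell lines that look untouched on day six, when a known sensitive line has responded, can be strongly inhibited by day twelve.

Your fast benchmark is axonal transport, which ought to deliver peptide to the knot overnight. In this nerve, though, staining hasn't changed by then. Expect ratios near one in both groups, which could make the populations look alike whatever their anatomy.

Move fixation to 72 hours, as 48 gives inconsistent results. Three days is the earliest interval known to work, on limited evidence. Change the measurement too. The signal is fading on the side severed from the cell bodies, probably from degeneration, and a ratio across the tie can't tell that from buildup, which may not occur. Express each segment relative to the untied right nerve, then use the spread from a small three-day pilot to set your group size.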